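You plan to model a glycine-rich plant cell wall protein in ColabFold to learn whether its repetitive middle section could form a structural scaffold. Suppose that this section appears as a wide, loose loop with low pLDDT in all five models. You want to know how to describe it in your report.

The loop may reflect missing alignment coverage, so count the aligned sequences at each position. Silkworm fibroin repeats appear as coil when MMseqs2 leaves them unaligned, yet adopt a consistent, low-confidence fold in predictions using Jackhmmer's far deeper alignment. To check whether this extends to your plant protein, rerun a sparsely covered fragment with Jackhmmer, keep prediction settings identical, and compare depth and pLDDT by residue. Consider disorder if coil persists under deep coverage. Better coverage cannot establish accuracy, so describe any newly recurring fold as an alignment-dependent candidate requiring experiments.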